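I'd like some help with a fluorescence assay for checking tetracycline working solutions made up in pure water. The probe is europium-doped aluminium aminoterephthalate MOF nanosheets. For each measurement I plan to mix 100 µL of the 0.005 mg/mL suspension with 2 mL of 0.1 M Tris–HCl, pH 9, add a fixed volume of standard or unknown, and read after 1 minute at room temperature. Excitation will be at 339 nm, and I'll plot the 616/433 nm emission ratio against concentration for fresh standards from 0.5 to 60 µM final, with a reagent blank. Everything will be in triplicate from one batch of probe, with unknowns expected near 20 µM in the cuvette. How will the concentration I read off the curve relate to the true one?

Tetracycline absorbs at your 339 nm excitation wavelength, so it will shade the probe. With an absorption coefficient of roughly 10,000 per molar per centimetre, 20 µM gives an absorbance of around 0.2 in a 1 cm cuvette. That is noticeable, but dimmer excitation affects both emission bands and largely cancels in the ratio. Whatever remains is identical for a standard and an unknown of the same concentration, because both are simply tetracycline in water added to the same buffer. It can bend the calibration curve without biasing the value you read from it.

The Tris fixes the pH, and therefore the europium binding conditions, while one minute at pH 9 is too short for appreciable degradation. Your single probe batch and fixed reading time keep the responses comparable.

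The concentration you read should match the true one within ordinary pipetting and calibration error. Your expected 20 µM sits comfortably inside the range. Fit the curve's actual shape, then multiply by the total cuvette volume divided by the sample volume to get the working solution's concentration.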